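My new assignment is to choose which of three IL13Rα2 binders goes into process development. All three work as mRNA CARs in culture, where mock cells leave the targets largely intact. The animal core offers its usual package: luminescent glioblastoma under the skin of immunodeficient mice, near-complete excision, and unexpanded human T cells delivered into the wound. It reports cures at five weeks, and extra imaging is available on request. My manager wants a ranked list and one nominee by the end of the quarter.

The ranking will only be useful if the score depends on the binder, and five-week cures may barely depend on it. In this setting, unexpanded T cells with no CAR can eliminate about four-fifths to all of the tumors. A useless binder could tie with an excellent one, and a single lucky mouse could pick our lead. Even separating cure rates of 85% and 95% takes around 140 animals per arm.

I need to rank on tumor burden during days 2–8. That is when transient CAR activity should show, with background regression arriving from about day 8. The extra imaging is therefore essential.

First, I will discuss expanding all products for about five days. I would expect fewer background cures, though still around half, and less graft-versus-host disease, which can kill responding mice.

Second, I will run a pilot with every donor, measuring how long each CAR is expressed, when mock-treated tumors start shrinking, and how variable the early signal is. Support for the window is limited to one model and two doses of expanded cells. I will settle our own window before the main experiment.

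Third, the core must remove about 90% of each tumor and apply a postoperative imaging cutoff, so that uneven surgery cannot pass for a better binder.

Fourth, the candidates will run alongside saline, mock, and irrelevant-CAR groups, with donors matched across cell products. Group size is 16(σ/Δ)² + 1, where σ is the standard deviation of the change in log signal and Δ is the smallest gap between binders that matters. If σ is three-quarters of Δ, that means ten mice, before allowing for multiple comparisons.

Finally, I will book scans after surgery and every two days through day 8. A binder qualifies by beating both T cell controls on change in log signal. I will rank qualifiers on that change, report unresolved gaps as ties, and list cures as secondary information.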